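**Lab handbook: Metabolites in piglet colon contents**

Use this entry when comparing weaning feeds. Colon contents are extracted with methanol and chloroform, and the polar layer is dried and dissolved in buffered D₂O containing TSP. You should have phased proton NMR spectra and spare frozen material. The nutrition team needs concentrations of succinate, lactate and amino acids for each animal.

1. Overlay spectra at one scale and enlarge 1–5 ppm. Spreading baselines reveal broad background, probably macromolecular, that inflates integrals even when lines are sharp. Normalization cannot cancel it. Flat, matching baselines need no correction.
2. If they spread, prepare aqueous supernatants and spin through 3 kDa filters (14,000 × g, 30 minutes, 4 °C) to remove large molecules. Rinse filters ten times beforehand, because they carry glycerol.
3. If you cannot filter everything, filter matched aliquots from each feed as references. In unfiltered spectra, subtract from each point the minimum within ±175 Hz, then subtract the mean of the result's signal-free first sixteenth to reset zero.
4. Try other widths, since narrow ones erode peaks and wide ones leave background. Apply the best match to the reference baselines throughout.
5. Integrate away from water, whose region widens. Compare only identically prepared samples, because recoveries differ.
6. Accept feed effects that persist at neighboring widths and in filtrates. Verify key concentrations by standard addition, because evidence for accuracy is thin.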